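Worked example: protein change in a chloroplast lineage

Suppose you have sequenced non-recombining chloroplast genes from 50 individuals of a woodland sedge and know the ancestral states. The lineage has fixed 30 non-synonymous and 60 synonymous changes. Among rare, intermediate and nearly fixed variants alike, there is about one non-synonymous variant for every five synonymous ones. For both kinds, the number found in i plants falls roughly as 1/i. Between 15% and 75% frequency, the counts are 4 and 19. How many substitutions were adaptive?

Fully linked genes call for a check before the standard 15–75% window is applied. Where weakly deleterious mutations are plentiful, sweeps haul some of them to fixation. Excluding high-frequency variants then hides the relaxed constraint, and the estimate tends to run high. Such mutations reveal themselves as a surplus of non-synonymous changes among rare variants. In this sedge the proportion is the same at every frequency, so that supply of harmful passengers is missing and the standard window applies.

1. Sort derived variants into low (under 15%), medium (15–75%) and high (over 75% but unfixed) classes.
2. In each class, divide the non-synonymous count by the synonymous count plus one to obtain R. Here D1 = R(low) − R(medium) is close to zero.
3. Check for other distortions. Multiply each i by the number of variants found in i plants, and average within each class, including zeros. Call these means WA for non-synonymous and WS for synonymous variants. Because the counts fall as 1/i, each mean is level across classes. Both D2 = WA(medium) − WA(high) and D3 = 2WA(high) − WA(medium) − WS(high) × R(all) are therefore near zero, giving no sign of clonal interference or dominant background selection.
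4. With real alignments, bootstrap whole sequences, taking percentile intervals for D1 and bias-corrected accelerated intervals for D2 and D3.
5. Take the medium-class ratio, which is 4/(19 + 1) = 0.20.
6. Multiply it by synonymous divergence to predict 60 × 0.20 = 12 non-adaptive replacements.
7. Subtract these from non-synonymous divergence, leaving 30 − 12 = 18 adaptive substitutions.

Report about 18, together with the window and counts. The ratio rests on few variants, and an error of 0.05 would move the answer by three substitutions. List the estimate from all unfixed variants at or above 15% beside it, expecting close agreement.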